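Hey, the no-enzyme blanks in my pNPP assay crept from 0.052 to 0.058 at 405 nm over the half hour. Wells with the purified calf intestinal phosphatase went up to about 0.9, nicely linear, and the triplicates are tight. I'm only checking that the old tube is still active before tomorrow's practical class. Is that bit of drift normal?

Yes, that's normal. pNPP hydrolyzes slowly on its own in alkaline buffer, and a rise of 0.006 is less than 1% of your enzyme signal. With a linear climb to 0.9 and tight triplicates, the old tube is clearly active and fine for the class.

For tomorrow, use the same enzyme dilution and timing, and have the students subtract a blank incubated alongside their samples. Make up the pNPP fresh and wrap it in foil to keep the background low. Dilute the enzyme on the day and keep it on ice, since it's less stable once diluted, and stick with today's buffer. Just keep any PBS out of reach, because phosphate inhibits the enzyme.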